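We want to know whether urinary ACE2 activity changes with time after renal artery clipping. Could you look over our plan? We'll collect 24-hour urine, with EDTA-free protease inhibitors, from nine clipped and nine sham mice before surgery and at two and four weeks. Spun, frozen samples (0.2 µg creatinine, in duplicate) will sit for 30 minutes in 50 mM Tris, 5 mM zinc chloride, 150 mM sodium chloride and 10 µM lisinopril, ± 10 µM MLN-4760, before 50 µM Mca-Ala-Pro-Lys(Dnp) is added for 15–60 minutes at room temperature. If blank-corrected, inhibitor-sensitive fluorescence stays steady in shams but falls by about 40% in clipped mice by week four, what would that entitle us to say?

The first question is whether the signal belongs to ACE2. Urine contains other peptidases, and enzymes such as prolyl carboxypeptidase and prolyl endopeptidase can cleave after proline. To survive the subtraction, however, their activity must also be blocked by MLN-4760. That inhibitor is highly selective for ACE2, and those serine peptidases lack the zinc site it targets. Some inhibition of ACE is conceivable at 10 µM, but lisinopril already suppresses ACE in both wells. An impostor would have to supply at least 40% of the baseline inhibitor-sensitive signal and then vanish after clipping, which is implausible.

Creatinine normalisation could mislead if clipping changed creatinine excretion. A 40% apparent fall would require excretion to rise by about two thirds. At four weeks, excretion should roughly match muscle production even if filtration is reduced, and any muscle loss would raise the ratio. The 24-hour volumes allow this to be confirmed. Loading 0.2 µg of creatinine also means roughly a microlitre of urine or less, so differences in quenching or endogenous inhibitors should be well diluted.

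The zinc concentration is much higher than ACE2 needs and may depress absolute rates. It is the same in every well, though, and far exceeds anything the urine contributes. Provided the signal is clearly above blank and linear over the reading period, it should not create a decline confined to clipped mice.

The result would support saying that urinary ACE2 activity per unit creatinine falls by about 40% by four weeks after clipping, while remaining stable after sham surgery. The two-week samples would indicate how early the decline begins. It would not establish which kidney is responsible, or whether the cause is reduced expression, reduced shedding or loss of tubular cells.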